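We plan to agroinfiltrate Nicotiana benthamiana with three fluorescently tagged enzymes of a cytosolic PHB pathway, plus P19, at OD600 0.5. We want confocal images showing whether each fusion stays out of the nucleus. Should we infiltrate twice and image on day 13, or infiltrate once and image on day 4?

**Best answer:** Examining a slow pathway early can be risky, because output that has yet to build up looks like no output. Cytosolic PHB polymer can be undetectable at days 3–5, probably for that reason, so people measuring it re-infiltrate on day 5 and harvest on day 13.

That error requires your conclusion to rest on the slow product, though, and yours rests on where the proteins are. Your day 4 leaves may well contain no detectable polymer, but that cannot change whether you see a tag in the nucleus.

Infiltrate once and image on day 4. Fluorescent reporters peak at days 3–5, so this is the right window for locating your fusions.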